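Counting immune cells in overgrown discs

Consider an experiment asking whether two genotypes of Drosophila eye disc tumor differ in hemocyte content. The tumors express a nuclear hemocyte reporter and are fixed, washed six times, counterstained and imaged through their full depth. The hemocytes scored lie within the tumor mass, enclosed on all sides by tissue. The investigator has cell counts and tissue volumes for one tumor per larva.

Hemocytes on a disc's outer surface detach with differing ease, so washing determines which remain. Surface counts therefore call for titration: three or four gentle washes may expose recruitment that loose cells mask and rough handling erases. Findings vary among laboratories, and this should be confirmed locally with a wash series.

Here, however, the scored cells are fixed inside tissue, where buffer changes cannot sweep them away. The standard protocol stands. Count nuclei blind to genotype, divide by tissue volume, and compare the densities, treating each larva as a replicate.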